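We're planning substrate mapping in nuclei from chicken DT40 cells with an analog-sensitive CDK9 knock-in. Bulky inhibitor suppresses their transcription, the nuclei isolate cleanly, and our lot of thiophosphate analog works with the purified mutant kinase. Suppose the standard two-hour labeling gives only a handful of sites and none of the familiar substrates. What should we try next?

Most people would blame the analog, but your purified kinase accepts that very lot.

The untested step is between having an activity that cells need and having enough of it to collect its products. Wherever enzyme is sparse or targets are already occupied, blockade can look dramatic while fresh labeling stays faint.

Your transcription response may thus coexist with too little thiophosphate transfer, and you might discard a sound allele. CDK12 knock-ins can underlabel in this way, for reasons still unresolved, and more kinase helps. Extending that to chicken CDK9 is a hypothesis. Vacating sites by inhibitor pretreatment is untested, so I wouldn't begin there.

Express extra tagged CDK9-AS in the knock-in. Verify the increase by immunoblot, and immunoprecipitate the tag to confirm binding to cyclin T. Then label these nuclei beside the original knock-in and wild type, alkylate, and blot for thiophosphate ester. If the approach suits CDK9, specific signal should rise clearly, and familiar substrates should appear on repeating the mass spectrometry.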